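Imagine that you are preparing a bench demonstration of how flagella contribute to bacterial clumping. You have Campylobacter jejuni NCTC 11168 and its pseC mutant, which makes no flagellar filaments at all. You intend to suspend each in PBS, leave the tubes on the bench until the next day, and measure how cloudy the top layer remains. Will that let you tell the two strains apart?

Use PBS, just as you planned. Adjust each strain to an OD600 of 1.0 in 5 mL in a glass tube, and remove the top 1 mL for a starting reading. Leave the rest undisturbed at room temperature for about 24 hours, then read the top 1 mL again and calculate the percentage drop.

When would I tell you to think harder about the liquid? I would do so if the flagella were only partly impaired. The cjridA knockout is such a case. It consistently settles less than its parent at 24 hours in Mueller-Hinton broth with 0.002% Tween-20, but it can apparently pass for normal in PBS or plain broth, although that part rests on anecdote.

Now look at what is in your tubes. Your mutant has no filaments, so there is no intermediate behavior to resolve. The parent should clump and sink while the mutant stays suspended, and ordinary buffer shows that contrast well. Run the two tubes in PBS and take the difference at face value.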